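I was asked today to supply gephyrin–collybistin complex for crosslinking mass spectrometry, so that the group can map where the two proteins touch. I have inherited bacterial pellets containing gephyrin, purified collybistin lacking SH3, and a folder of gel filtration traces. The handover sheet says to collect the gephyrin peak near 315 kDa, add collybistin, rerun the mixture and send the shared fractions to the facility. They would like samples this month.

A contact map depends on having complex in the tube, and this sheet would probably leave me with two separate peaks. The 315 kDa material is trimer. Trimers suppress E-domain dimerization, which assembly seems to need, and taking SH3 off collybistin does not overcome that. Any weak binding could be lost during the run.

My biggest decision is therefore which gephyrin to keep, together with whether to add lipid.

1. On the preparative column, I will save the higher oligomers near 1.2 MDa as their own pool, alongside the trimers.
2. I will dissolve dried Folch fraction I brain lipids in buffer with 1% dodecyl maltoside (DDM).
3. I will combine each pool with collybistin, with and without lipid, at about 17 µM per component, then incubate for 30 minutes on ice and centrifuge.
4. I will run Superose 6 in reducing Tris at pH 7.5 with 150 mM NaCl, including 0.01% DDM for micelle samples.
5. I will compare void peak heights. For each protein, I will also divide its void band intensity by its total across the void, free gephyrin and free collybistin fractions.

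I expect oligomers with lipid to give the most complex, making that my likely sample. Oligomers without lipid and trimers with lipid should give smaller, roughly similar amounts.

Lipids shift collybistin's elution by themselves, so I need each protein run alone with the same micelles. DDM alone should not improve assembly, and dimerization-deficient gephyrin should fail even with lipid. I will also check that the oligomers still bind receptor loop, which would argue against denatured aggregate.

The facility should know that an apparent size above 5 MDa in the void establishes neither mass nor stoichiometry. These expectations rest on limited evidence under one set of conditions, so I will try all four mixtures before committing the whole prep.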